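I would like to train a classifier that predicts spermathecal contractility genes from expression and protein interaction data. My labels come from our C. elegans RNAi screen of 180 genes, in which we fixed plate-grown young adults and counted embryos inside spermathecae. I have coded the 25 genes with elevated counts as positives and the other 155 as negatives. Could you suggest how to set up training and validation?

Occupancy can be normal in worms that moved freely until fixation, even when the same knockdown fails most transits under immobilization. Your negatives may therefore include real regulators, and validation against those labels would penalize the model for finding them. Movement might help expel embryos, but that is untested, and nobody knows how common these misses are.

Repair the labels first.

1. Keep the 25 as provisional positives, and recode the 155 as unlabeled.
2. Choose genes to film, including paralogs and partners of hits, plus a random sample to gauge how often the count misses defects.
3. Immobilize live young adults on 5% agarose with 0.05 µm polystyrene beads. Follow an early ovulation until exit or for 30 minutes. Ten animals give about a 97% chance of seeing at least one failure if 30% of transits fail.
4. Compare failures and timings with matching controls. Assign negative labels only when both assays are normal, and flag new hits as defective under immobilization.

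Then use positive-unlabeled learning, and validate on held-out genes that you have filmed.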